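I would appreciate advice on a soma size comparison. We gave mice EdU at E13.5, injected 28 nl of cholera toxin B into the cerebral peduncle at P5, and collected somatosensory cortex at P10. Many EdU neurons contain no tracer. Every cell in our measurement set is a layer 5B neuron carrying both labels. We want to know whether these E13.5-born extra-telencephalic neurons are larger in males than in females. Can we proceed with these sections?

Yes, your sections are suitable. Small peduncle injections mislead when untraced neurons are called intra-telencephalic, because that group includes early-born, non-callosal cells the injection missed. Identifying intra-telencephalic neurons would call for an early callosal fill. Every cell you measure contains tracer, however, so its projection is positively established. Confirm injection placement, outline somata blind to sex at matched cortical positions, and average within each pup. Then compare the sexes with litter accounted for, describing the result as applying to E13.5-born neurons traced from the peduncle.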